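Can a search find something that it was told not to consider? Protein identification software commonly allows two uncut sites per peptide. Brief, hot digestion of bacterial extracts leaves many peptides with more, so their spectra are collected but never matched. Limits designed for ordinary cases silently remove the exceptions, however well they were measured.

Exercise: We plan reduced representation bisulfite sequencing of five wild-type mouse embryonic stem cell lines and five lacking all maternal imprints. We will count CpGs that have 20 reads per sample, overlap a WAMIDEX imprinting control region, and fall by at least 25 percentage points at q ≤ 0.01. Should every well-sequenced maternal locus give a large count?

Solution: The overlap condition is set in advance and ignores how a site behaves, so it can exclude true positives. It corresponds to the cleavage limit, and CpGs outside the intervals to the unmatched spectra. Some counts will be too low, falsely suggesting spared imprints.

Which loci suffer cannot be deduced. Most are fine, but this catalogue splits Zac1, where nearly all the signal can be missed, and truncates Grb10. Test genome-wide before intersecting, and examine gaps and 1–2 kb flanks. Bridge gaps and move edges wherever half-methylation in wild type and severe mutant loss persist across replicates. Recount on those boundaries, and report both versions.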